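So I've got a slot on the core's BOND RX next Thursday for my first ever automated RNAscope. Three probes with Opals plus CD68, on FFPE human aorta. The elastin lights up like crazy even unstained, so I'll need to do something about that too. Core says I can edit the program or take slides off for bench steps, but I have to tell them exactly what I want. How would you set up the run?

Ask for the standard RNAscope LS Multiplex Fluorescent program, followed by CD68 as a fourth Opal round. Start with ER2 for 15 minutes at 95°C and protease for 15 minutes at 40°C. Aorta lifts easily, so use charged slides baked for an hour at 60°C, dropping retrieval to 88°C if morphology suffers.

Elastin is brightest in blue and green, so put the probes in Opal 570, 620 and 690 at 1:1500, with the weakest in 690. Put CD68 in Opal 780, which must go last and needs its TSA-DIG step. If the scanner can't read 780, use 520 for CD68, as macrophages are easier to distinguish from fibres than dots are.

Request a bench photobleach between AMP3 and the first HRP, since bleaching before hybridisation impairs staining and bleaching last risks the dyes. Rinse in PBS, then lay slides in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS on a white lightbox for 30 minutes. Rinse thoroughly in sterile deionised water, then BOND wash, and reload.

For CD68, request a block, 30 to 60 minutes of primary at the core's validated dilution, then HRP polymer and Opal. Have the slides come off wet for DAPI and ProLong Gold at the bench.

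Run positive and dapB controls with and without bleach, as elastin may resist it, and shorten it if counts fall. Include a CD68-only slide without protease to check for epitope damage, and a pretreated unstained section. For spectral unmixing, add single dye controls. Try TrueVIEW, with its own mountant, on one duplicate only, since it can dim dots too. Send the plan now, and confirm your probes are the LS versions.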